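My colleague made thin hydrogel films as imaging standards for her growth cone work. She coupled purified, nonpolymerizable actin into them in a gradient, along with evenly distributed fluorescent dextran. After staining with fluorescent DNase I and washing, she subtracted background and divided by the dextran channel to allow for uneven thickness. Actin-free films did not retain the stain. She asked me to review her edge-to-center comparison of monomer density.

Her analysis is sound. In a real growth cone, I would request sister cells permeabilized before fixation, because pointed ends and mitochondria also capture DNase I and contribute unequally to different regions. Her films contain purified actin that cannot polymerize, so neither source exists, and the gel itself holds no probe. Thickness is the variable she needed to remove, and dextran handles it. She should exclude pixels with almost no dextran and report the edge ratio over the center ratio as planned.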